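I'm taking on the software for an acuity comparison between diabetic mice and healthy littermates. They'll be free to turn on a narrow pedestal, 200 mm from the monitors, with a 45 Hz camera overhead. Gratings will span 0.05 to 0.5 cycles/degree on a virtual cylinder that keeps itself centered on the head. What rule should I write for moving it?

Ordinarily I'd cancel an error as soon as I could measure it. That assumes the source of the error is indifferent to being corrected. When it can sense the correction and recoil, each fix can breed a fresh error.

My mice will see the bars grow on one side whenever the cylinder catches up. Fast growth probably reads as an approaching object, and it can start a cycle of flinch, shift and flinch. Following would suffer, so acuity could come out low. If one group startles more readily, I might blame its retinas.

I'll therefore build in slowness. The center will be the mean of the latest 30 head positions, covering about 0.7 seconds, while rotation and scored head angles stay unfiltered. A passing 10 mm offset changes spatial frequency by up to roughly 5%, which I can accept.

That window is provisional until I've tried it on live mice, since a clean replay says nothing about their reactions. I'll overlay head and center traces, increase the window until the cycles disappear in both groups, and keep it identical for the comparison. Any later change in software, frame rate or latency will mean repeating the live check.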